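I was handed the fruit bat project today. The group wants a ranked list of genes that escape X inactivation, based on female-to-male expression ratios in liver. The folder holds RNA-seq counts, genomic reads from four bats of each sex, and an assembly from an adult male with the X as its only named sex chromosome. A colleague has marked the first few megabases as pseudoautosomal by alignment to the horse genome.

My ranking assumes that females have two copies of each gene. Do I know that? The sequenced bat had a Y, and pieces of it could have been joined to this X. A Y gene there would look strongly male-biased, and in the marked region I might explain it away as pseudoautosomal behaviour. The horse alignment cannot settle this.

So I will start with the DNA. I will scale each bat to its autosomal coverage and plot the female/male ratio in windows across the genome. I need local values with the zeros left in, because a mostly correct X will average about two regardless.

Windows near two supply my X-specific genes. X windows near one are provisionally pseudoautosomal. Anything under roughly 0.3 is possible Y, so I will check that all four males and all four females agree, then request PCR on both sexes. Confirmed blocks leave both the ranking and my autosomal baseline.

Mismapped reads could lift real Y above 0.3. I will see where Sry falls and hold back ambiguous windows. Then I can rank genes.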